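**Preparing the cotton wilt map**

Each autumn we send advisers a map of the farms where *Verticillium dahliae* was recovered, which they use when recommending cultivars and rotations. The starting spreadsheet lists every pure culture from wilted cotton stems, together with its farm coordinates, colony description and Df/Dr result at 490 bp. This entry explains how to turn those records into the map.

1. Mark band-positive cultures as presumptive, even with typical morphology. *Gibellulopsis nigrescens*, a lookalike on cotton, can give this band, as can *V. isaacii* and *V. longisporum* A1/D1.
2. Sequence every candidate's ITS using ITS1/ITS4 and place it in a tree with authenticated *Verticillium* and *Gibellulopsis* references, because sequence separates what the gel cannot.
3. Run A1f/A1r with a positive control, because *V. longisporum* can share *V. dahliae* ITS.
4. Map only A1-negative cultures that group with *V. dahliae*, since false records could prompt needless rotations.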